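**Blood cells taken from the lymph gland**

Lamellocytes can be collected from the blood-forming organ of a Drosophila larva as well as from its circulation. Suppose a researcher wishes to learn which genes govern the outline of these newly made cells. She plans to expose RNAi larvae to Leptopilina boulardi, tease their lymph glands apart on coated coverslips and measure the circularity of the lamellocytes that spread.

An outline changes only when RNAi depletes a protein that the cell needs for its shape. In lamellocytes bled from wasp-induced larvae, Tep4-Gal4 gives effective depletion despite its progenitor label, and knockdown of frl, Rac2 or Cdc42 produces stellate cells. WAVE or Arp2/3 knockdown deforms plasmatocytes but leaves those lamellocytes looking normal, so borrowing these controls makes success resemble failure. Gland-derived lamellocytes probably behave like the bled ones. The researcher should therefore use Tep4-Gal4, with frl RNAi as her positive control, expecting its circularity (4π × area/perimeter²) to fall below that of luciferase RNAi.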